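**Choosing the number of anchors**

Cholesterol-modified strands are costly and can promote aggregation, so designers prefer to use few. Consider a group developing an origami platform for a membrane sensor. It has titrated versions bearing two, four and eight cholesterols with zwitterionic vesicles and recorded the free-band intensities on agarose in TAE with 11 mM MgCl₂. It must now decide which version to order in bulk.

A ranking taken straight from these gels could favor a design with too few anchors. Magnesium bridges DNA to lipid headgroups, making weakly anchored platforms appear adequate. Supplementing the incubations with NaCl is no dependable remedy, since sodium dissipates in the wells and the surrounding magnesium can renew adsorption.

The titrations should be repeated without magnesium at any stage. Each design, along with an anchor-free version, is filter-exchanged into 50 mM HEPES, 500 mM NaCl, pH 7.6, and incubated with vesicles made in that buffer at 0–500 µM lipid. Separation takes place in an ice-cooled gel, cast and run in plain 0.5× TAE. Binding equals 1 − I/I₀, with I/I₀ being the free-band intensity relative to the lipid-free lane. The group can then choose the fewest anchors that give sufficient binding.

Because findings across laboratories are inconsistent, the order should wait until microscopy confirms folding and the anchor-free version shows no shift at maximum lipid. If the sensor must operate in magnesium, binding under those conditions needs a separate measurement.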